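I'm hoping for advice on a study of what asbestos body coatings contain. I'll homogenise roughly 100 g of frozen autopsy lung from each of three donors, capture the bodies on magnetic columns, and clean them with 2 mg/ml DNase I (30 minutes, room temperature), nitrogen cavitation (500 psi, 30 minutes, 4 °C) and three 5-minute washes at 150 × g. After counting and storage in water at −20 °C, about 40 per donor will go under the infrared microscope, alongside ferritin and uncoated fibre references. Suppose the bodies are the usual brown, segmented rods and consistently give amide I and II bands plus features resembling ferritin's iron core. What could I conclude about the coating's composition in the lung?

Amide I and II bands indicate protein, and the match to ferritin's core indicates a ferrihydrite-like iron oxyhydroxide. Your uncoated references let you separate these from the fibre's own absorptions.

Could isolation have changed the coating enough to mislead you? It is a tough, mineralised deposit, and your treatment is mostly mechanical, with no bleach, protease, acid or iron reductant. It might snap some bodies or remove loosely attached surface material, but it would not create an iron mineral or enough protein to rival a coat that is often around a micrometre thick. Recovering the usual brown, segmented rods also shows that the bulk of the coating survived.

You can reasonably conclude that, in these three donors' lungs, the coating contained protein together with ferritin-like iron mineral. That fits deposition of ferritin or its degradation product haemosiderin, although amide bands do not identify the particular protein.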